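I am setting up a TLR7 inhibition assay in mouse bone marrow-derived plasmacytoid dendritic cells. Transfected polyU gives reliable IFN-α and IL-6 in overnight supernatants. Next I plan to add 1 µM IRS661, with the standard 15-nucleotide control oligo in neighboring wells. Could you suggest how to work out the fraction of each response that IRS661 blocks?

The usual comparison is against that 15-mer, but it can itself induce both cytokines. It can also boost polyU-driven IL-6, exaggerating inhibition, while polyU-driven IFN-α looks untouched.

Substitute a fully phosphorothioated 20-mer scramble of IRS661, also at 1 µM. Run vehicle, scramble and IRS661 in medium, with transfection reagent alone, and with complexed polyU, measuring both cytokines throughout. Accept the scramble only if it stays at baseline without polyU and matches vehicle with it. Then report the fractional drop from vehicle, after subtracting baseline. Evidence on either control is limited, so your own check matters.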